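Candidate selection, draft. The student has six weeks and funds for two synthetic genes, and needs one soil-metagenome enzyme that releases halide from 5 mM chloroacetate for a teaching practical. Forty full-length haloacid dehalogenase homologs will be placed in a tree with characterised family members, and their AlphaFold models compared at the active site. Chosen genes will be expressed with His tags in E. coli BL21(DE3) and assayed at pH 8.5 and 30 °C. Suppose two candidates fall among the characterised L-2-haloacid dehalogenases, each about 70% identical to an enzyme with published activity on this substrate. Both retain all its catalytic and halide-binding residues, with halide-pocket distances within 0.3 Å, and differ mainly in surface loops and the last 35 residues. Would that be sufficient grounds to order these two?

I'll start with the sequences, since a metagenomic gene can be a misassembly. Could the different last 35 residues signal a chimera or frameshift? Both candidates are full length and keep every catalytic and halide-binding residue, and termini and surface loops are where real homologs usually diverge. I see no warning there.

Next the genes have to become soluble protein. These enzymes are typically small cytoplasmic dimers that need no cofactor or special maturation, which suits BL21(DE3). An altered tail or a His tag could affect folding or dimerisation, and either protein might end up in inclusion bodies. Nothing points to that, though, and ordering two gives me some cover against an ordinary expression failure.

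Would the folded enzyme act on something else? The wider superfamily is full of phosphatases, but these two sit among characterised L-2-haloacid dehalogenases, at about 70% identity to one that handles this very substrate. I give the 0.3 Å agreement little extra weight, because models of close homologs tend to agree anyway. Loops can alter access and rate, but chloroacetate is tiny and achiral, so neither bulk nor stereochemistry should exclude it. I only need detectable turnover at 5 mM, and pH 8.5 and 30 °C suit this family.

Could the substrate go elsewhere? Chloroacetate alkylates thiols and hydrolyses spontaneously, but both are slow under these conditions. Enzymatic turnover gives glycolate and chloride, which stays in solution to be measured. The assay can't distinguish that chloride from any carried over from a typical His-tag purification, however, and a few hundred millimolar NaCl in the enzyme stock could obscure the signal. That affects the preparation, not my choice of genes.

I'm confident, though not certain, that at least one will work. I'd order these two, and exchange the purified proteins into a chloride-free buffer such as Tris sulfate for the assay.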